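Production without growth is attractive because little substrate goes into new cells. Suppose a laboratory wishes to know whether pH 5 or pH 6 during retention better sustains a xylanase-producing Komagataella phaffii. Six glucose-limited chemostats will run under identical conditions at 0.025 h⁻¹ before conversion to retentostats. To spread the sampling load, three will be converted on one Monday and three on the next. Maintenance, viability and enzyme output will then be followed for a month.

Ordinarily all six vessels would be inoculated together and regarded as equivalent once steady, yet this gives the second group an additional week of slow growth. Steady readings do not show that cells will adjust equally to near-zero growth, and neither does the small number of extra generations. A delay of this order can almost double retentostat maintenance while depressing survival and biomass yield. Since the viable biomass plateau is approximately perfusion rate × feed glucose concentration ÷ maintenance when production and death are negligible, the delayed vessels could head toward half the biomass for reasons unrelated to pH.

The remedy is to stagger the inoculations too. Allow about seven volume changes, or 7/0.025 = 280 hours. Count back that time, plus the batch phase, from each Monday, and verify steady state before converting. Include both pH values in each group. If a vessel overruns, evaluate it apart from the rest.

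Seven is a working target with thin support, and neither an optimum nor a mechanism is established. A laboratory can find its own tolerance by replicating runs at two or more durations.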